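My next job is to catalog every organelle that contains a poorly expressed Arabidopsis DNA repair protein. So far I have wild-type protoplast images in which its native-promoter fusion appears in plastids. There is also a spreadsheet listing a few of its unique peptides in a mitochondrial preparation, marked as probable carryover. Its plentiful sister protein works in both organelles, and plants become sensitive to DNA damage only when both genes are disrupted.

Those peptides might be real. With the plentiful paralog present, my protein could stay invisible in mitochondria even if I saturate the plastid signal. What I most need, then, is a confirmed knockout of that paralog. I will image the unchanged fusion in mutant and wild-type protoplasts side by side, with mitochondria stained and acquisition settings fixed. Separately, I will try a strong promoter in wild type. If both reveal mitochondria, I will list that location and how I saw it. The precedent is slim, so a second knockout allele would be a useful check.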